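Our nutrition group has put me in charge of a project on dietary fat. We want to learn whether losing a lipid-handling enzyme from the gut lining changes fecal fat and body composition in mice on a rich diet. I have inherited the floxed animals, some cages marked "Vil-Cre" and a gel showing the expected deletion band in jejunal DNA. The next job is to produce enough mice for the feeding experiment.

Fecal fat is what remains after a meal has passed the entire absorptive surface. Whatever a mutant patch fails to take up, a normal patch farther along might collect. If Cre misses some crypts, I could spend months feeding mice and wrongly dismiss this enzyme. The gel only tells me that some cells recombined.

My first task is to learn which line those cage cards mean. For Lsd1, that choice separates a seemingly well mouse with sizable normal patches, under constitutive Tg(Vil1-cre)20Syr, from a fully deleted, underweight mouse with diarrhea, under JAX 021504. I favor the latter line, although not every lab sees the same pattern and the masking is unproven. I have to test it with our allele.

I will breed just a few knockouts, roll the duodenum, jejunum, ileum and colon, and stain for the enzyme alongside a positive control. For each segment of each animal, I will record the share of crypts, with their adjoining villi, that remain positive. If it is essentially zero, I can scale up and count again after the diet. If patches keep appearing, I will switch lines first.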